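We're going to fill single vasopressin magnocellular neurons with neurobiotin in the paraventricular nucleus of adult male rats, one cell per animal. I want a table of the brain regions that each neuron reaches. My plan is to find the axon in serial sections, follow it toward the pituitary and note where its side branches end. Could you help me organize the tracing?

Start from every process that leaves the cell. When well filled, these neurons can show roughly two to four axon-like processes arising from the soma or proximal dendrites, so following just one could leave whole routes out of your table.

1. Image vasopressin and vesicular glutamate transporter 2 (vGluT2) before developing with diaminobenzidine.
2. Trace each process at 100×, aligning sections by vessels, ventricles and tracts.
3. Identify main axons, which arc laterally past the fornix and turn ventromedially toward the pituitary. There may be two. Their branches are collaterals.
4. Call a separately arising process axon-like if it travels far at constant diameter, branches extensively into thin beaded strands, or contains vGluT2. Its identity as a true axon is unconfirmed. List other short, finely beaded processes as ambiguous.
5. Search the suprachiasmatic nucleus, preoptic area, amygdala and lateral habenula. An isolated fragment may belong to another neuron, even with only one soma labeled, so mark connections across gaps as inferred.

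Give each target a row stating which class of process reaches it, where that process originates and whether the trace is continuous.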